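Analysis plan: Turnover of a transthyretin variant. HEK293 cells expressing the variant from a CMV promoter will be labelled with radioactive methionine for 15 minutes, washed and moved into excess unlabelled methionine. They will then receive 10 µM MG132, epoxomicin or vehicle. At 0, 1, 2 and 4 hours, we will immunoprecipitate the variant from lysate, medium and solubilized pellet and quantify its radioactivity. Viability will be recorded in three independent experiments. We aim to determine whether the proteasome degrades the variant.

We will use a standard pulse-chase analysis. At each time point, we will sum the background-subtracted signal from lysate, medium and pellet, correcting for the portion of each fraction loaded. Dividing by the total at time zero gives the fraction remaining. Summing the compartments prevents secretion or aggregation from being counted as degradation.

We considered whether the treatment could change synthesis. That matters when total protein is blotted after prolonged, high-dose MG132, because even a constitutively driven transcript can fall and weaken the bands in both cells and medium. Here, labelling ends before any inhibitor is added. All groups start with an equivalent labelled pool, and protein made afterward is essentially invisible to the measurement. We will therefore apply no mRNA correction.

We will plot the fraction remaining against time and compare each inhibitor with its matched vehicle, treating independent experiments as replicates. Where loss is approximately exponential, we will fit a rate constant k and report the half-life as ln(2)/k. Slower loss with both inhibitors in viable cells will support proteasomal degradation.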